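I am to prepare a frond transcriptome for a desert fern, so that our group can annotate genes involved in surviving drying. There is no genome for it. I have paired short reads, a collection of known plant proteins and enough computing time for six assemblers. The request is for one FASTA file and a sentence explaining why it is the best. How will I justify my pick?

Quoting one winning score won't do. In model plants and animals, with mostly default settings, RSEM-EVAL and TransRate put assemblers in almost reverse order on average. The first is generous to complete assemblies however duplicated they look, and the second to lean assemblies with broken transcripts. My "best" could mostly reflect which scorer I installed.

It isn't established how far this carries over to a non-model fern, and results aren't uniform between labs, so I need to see for myself. I'll drop contigs under 200 bases from all six assemblies and run both scorers on identical reads. If they name the same winner, either will do. If one's winner lands near the bottom for the other, I have the problem.

The most useful work is then to separate recovery from redundancy. With no genome, I can't get rnaQUAST's direct counts of full-length genes and false joins. I'll first try counting complete BUSCOs, the conserved genes expected in single copy, and plant proteins that one contig nearly spans. It must be one contig, or several scraps would pass as a whole gene. I also won't describe a high scorer as free of false joins, since both scores let those through.

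For redundancy, I'll tabulate duplicated BUSCOs and TransRate's fraction of uncovered bases. Real paralogs and isoforms contribute duplicates, so I'll compare candidates without imposing a threshold. BUSCO completeness is no help here because it counts duplicates as complete.

Given a disagreement, I'll shortlist the most complete assemblies and try the least redundant. I may also try clustering a copy, followed by both measurements again. If duplication drops and recovery holds, a poorer RSEM-EVAL score alone won't make me throw it out.

I'll hand over the file with both scores attached, and my sentence will cite its full-length recovery and redundancy.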